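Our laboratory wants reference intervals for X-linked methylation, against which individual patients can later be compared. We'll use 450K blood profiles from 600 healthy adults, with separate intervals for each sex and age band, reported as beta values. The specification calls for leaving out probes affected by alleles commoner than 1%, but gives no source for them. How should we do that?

X inactivation makes pooling men and women hazardous, but your separate intervals already deal with that. The harder issue is that you must certify one region using a database assembled for the genome at large. Such a source can be extensive and well cited yet hold no records for your region, and subtracting an empty set raises no error.

If that happened on your X, common alleles could widen some intervals enough to hide real abnormalities. Less frequent ones could put healthy carriers outside the limits, all under a specification claiming that those probes had been excluded.

Published polymorphic lists really are patchy on the sex chromosomes, apparently depending in part on reference version. Chen 2013 supplies no X or Y entries, although its cross-reactive counterpart supplies both. Choose by direct enumeration, since an array-wide percentage won't predict X losses. Map each candidate to the manifest, count distinct probes on every chromosome, and take a recent annotation with X coverage. Your 1% threshold should cost around 150–180 X probes. Write the reference version, threshold and actual number removed into the specification.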